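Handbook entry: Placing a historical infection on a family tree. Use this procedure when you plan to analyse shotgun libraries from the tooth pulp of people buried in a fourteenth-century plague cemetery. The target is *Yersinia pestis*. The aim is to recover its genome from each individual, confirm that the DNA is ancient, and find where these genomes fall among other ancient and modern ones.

*Y. pestis* is a well-described pathogen that is distinct from oral commensals and burial contaminants, so one reference is appropriate. Species need sorting out first when close relatives share the sample, as in dental calculus, where other Tannerella map to *T. forsythia* and their differences can be mistaken for strain variation. This target does not pose that problem.

1. Trim adapters and merge overlapping read pairs, because ancient fragments are often shorter than the reads.
2. Map to the *Y. pestis* reference and remove duplicates and poorly mapped reads, so that depth reflects independent, confidently placed molecules.
3. Inspect coverage and mismatches, because authentic reads should spread across the genome and match it closely.
4. Confirm C-to-T damage at read ends, which supports the age of the DNA.
5. Mask damaged ends and repetitive or highly conserved regions before calling SNPs, because these produce false variants.

Build the tree from these calls as usual. There is no need to assemble and cluster genomes from across the genus first.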